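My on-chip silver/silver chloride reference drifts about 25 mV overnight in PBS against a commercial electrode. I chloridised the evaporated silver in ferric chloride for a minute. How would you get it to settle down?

My best bet is that a minute in ferric chloride has consumed most of your silver. Evaporated films can convert right through in seconds in a strong solution, leaving poor contact or letting the underlying metal influence the potential. Start with 500 nm to 1 µm of silver and try 10 to 50 mM ferric chloride for 15 to 60 seconds, aiming to convert about a third. For better control, anodise in 0.1 M KCl at about 0.5 mA/cm². Each 90 mC/cm², or three minutes at that current, consumes roughly 100 nm of silver.

The next suspect is the normal settling of fresh chloride, made worse by leftover iron. Rinse thoroughly in deionised water before it meets any phosphate, then condition it overnight in PBS in the dark. Avoid storing it in 3 M KCl, which dissolves thin silver chloride much faster.

Exposed adhesion metal or tracks can also pull the potential around. Cover the tracks and silver edges with SU-8 or epoxy, leaving a central window, and use titanium rather than chromium underneath.

To tell these apart, log the open circuit potential in a covered cell at steady temperature. Expect roughly 70 to 80 mV positive of a 3 M KCl silver/silver chloride electrode. Drift that flattens near there means it needed conditioning, while a plateau followed by a runaway suggests the silver or its chloride has run out. A persistent offset with wandering points to exposed metal. Also swap in fresh PBS the next morning. If the reading recovers, blame evaporation or KCl leaking from the commercial electrode, which can matter a lot in a small volume.

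A few millivolts overnight is a reasonable target, provided a separate counter electrode carries any current. If the thin film still won't manage that, cover the pad with cured silver/silver chloride paste, which has a much larger reserve of both.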